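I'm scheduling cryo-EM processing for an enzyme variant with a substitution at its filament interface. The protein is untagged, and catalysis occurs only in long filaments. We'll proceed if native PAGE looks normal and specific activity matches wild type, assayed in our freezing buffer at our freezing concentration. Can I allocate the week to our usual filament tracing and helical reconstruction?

Many people would first ask whether a tag disturbs the packing, but you have no tag.

A subtler issue is that you're inferring a complete structure from indirect evidence, which flatters a sample if something incomplete gives the same signal. Some Pseudomonas mutants clear milk agar and so look self-sufficient, although they lack a second enzyme needed to live on milk protein. In cystathionine beta-synthase, an interface variant can have normal gels, activity and activation while its grids hold mostly dimers, so tracing misses the main population.

But that can happen because those dimers are active. Your enzyme works only in long filaments, so free subunits couldn't supply wild-type activity. And because you'll assay at the concentration and in the buffer used for freezing, the result describes the sample going onto the grid. If it passes, schedule the week for tracing and helical reconstruction as usual.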